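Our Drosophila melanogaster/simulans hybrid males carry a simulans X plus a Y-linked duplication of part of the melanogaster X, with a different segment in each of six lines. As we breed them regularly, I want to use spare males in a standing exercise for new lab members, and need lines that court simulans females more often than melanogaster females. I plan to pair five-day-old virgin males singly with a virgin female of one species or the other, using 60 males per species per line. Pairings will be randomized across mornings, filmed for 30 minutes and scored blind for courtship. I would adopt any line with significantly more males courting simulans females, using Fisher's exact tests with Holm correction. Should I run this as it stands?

The first thing to consider is whether these hybrids should discriminate at all. Simulans males are deterred by 7,11-heptacosadiene on melanogaster females, whereas melanogaster males are stimulated by it. Your males have autosomes from both species, and a duplication could alter their response, so a simulans X does not guarantee simulans behavior. However, the females still provide the usual cues, and you are testing each line directly. A line with no preference, or a reversed one, would simply not be adopted. Hybrid sterility is no obstacle either, since courtship does not require fertility, and males too sluggish to court would fail the same screen.

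Single pairings do not measure choice between two females, and differences in female movement or rejection could contribute to the result. That would matter if you were mapping pheromone preference, but you only need a repeatable difference in how often males court. Scoring courtship also avoids relying on females to accept copulation.

Thirty minutes might allow nearly every male to court at least once, hiding differences in intensity. Yet such a line would be unsuitable for an exercise based on counting courting males, so rejecting it would be appropriate. Morning effects and scorer expectations are covered by randomization and blinding.

That leaves sample size. With 60 males per group, the standard error of the difference is at most about nine percentage points. Even at the strictest Holm threshold, about 0.008, a contrast of 70% against 30% would be detected more than nine times in ten. You could easily miss a 20-point difference, but that would make an unreliable demonstration for a newcomer with a few spare males anyway.

The screen measures the behavior you need in the kinds of males you will use, so run it as it stands.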